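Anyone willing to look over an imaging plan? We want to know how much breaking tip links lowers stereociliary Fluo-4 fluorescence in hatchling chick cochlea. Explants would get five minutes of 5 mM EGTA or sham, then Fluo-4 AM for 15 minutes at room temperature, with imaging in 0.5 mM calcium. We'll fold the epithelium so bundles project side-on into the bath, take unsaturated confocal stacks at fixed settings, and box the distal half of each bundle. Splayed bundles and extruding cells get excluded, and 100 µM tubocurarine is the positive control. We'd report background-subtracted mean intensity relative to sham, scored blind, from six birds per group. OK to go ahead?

Fluo-4 is a single-wavelength indicator, so its brightness reflects dye content and optical geometry as well as calcium. Comparing separate explants works when those other contributions are similar between groups. Does breaking tip links before loading upset that?

It would for a dye such as FM1-43, which enters through transduction channels. The AM ester crosses the membrane directly and is trapped by esterases, so closing those channels should not prevent loading. Both groups receive the same short incubation, and room temperature limits sequestration in organelles. Ordinary loading differences between preparations should add scatter, which replication across birds addresses.

Calcium imaging is also easiest in cell bodies, where there is plenty of cytoplasm. Stereocilia hold very little, and a bundle viewed from above could be swamped by the bright soma beneath it. Here, though, folding puts the bundles against the bath, confocal sectioning rejects stray light, and the distal box stays clear of the cuticular plate.

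Will there be a resting signal to lose? Some transduction channels are open at rest, and 0.5 mM calcium provides influx through them. Imaging in that solution also means the chelator is no longer setting the external calcium level. Tip links take hours to recover substantially, which is long compared with the loading period. Tubocurarine shows how much dimming channel block produces in the same preparation, making even a weak EGTA effect interpretable.

Damage could mislead in either direction, since extruding cells may be loaded with calcium and splayed bundles may have lost links or fill the box differently. Both are excluded. That confines the estimate to morphologically intact bundles, which is a sensible population for this question, and blind scoring limits selective choice.

Finally, a percentage fall in fluorescence need not equal the percentage fall in calcium, but the stated quantity is fluorescence relative to sham. Fixed settings, unsaturated stacks and background subtraction support exactly that measurement.

Yes, go ahead with the plan as written, using your six birds per group.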